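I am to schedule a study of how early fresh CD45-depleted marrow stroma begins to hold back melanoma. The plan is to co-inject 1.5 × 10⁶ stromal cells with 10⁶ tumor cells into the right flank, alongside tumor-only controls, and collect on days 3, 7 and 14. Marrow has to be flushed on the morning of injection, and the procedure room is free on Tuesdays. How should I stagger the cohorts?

Every date on this calendar presumes that there will be an effect to follow, yet the dose seems to have been picked for being ample. Ample is only safe when the response climbs or levels off. When it turns down again, a whole time course can be run where nothing happens.

I would be giving more stromal cells than tumor cells. The growth curves could overlap throughout, and I might decide that suppression starts after day 14, or never.

These cells can suppress well at a ratio of 0.1, barely at 1, and not detectably at 2. The reason is unsettled and labs disagree, so I need to see it here. My first bookings will therefore go to a titration: 10⁶ tumor cells with ratios of 0, 0.1, 1 and 2, about twelve mice each, with every ratio represented on each injection day. I'll weigh at two weeks, treating 0.1 as the lead candidate. Once the best ratio repeats, I'll book the three collections at that dose.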